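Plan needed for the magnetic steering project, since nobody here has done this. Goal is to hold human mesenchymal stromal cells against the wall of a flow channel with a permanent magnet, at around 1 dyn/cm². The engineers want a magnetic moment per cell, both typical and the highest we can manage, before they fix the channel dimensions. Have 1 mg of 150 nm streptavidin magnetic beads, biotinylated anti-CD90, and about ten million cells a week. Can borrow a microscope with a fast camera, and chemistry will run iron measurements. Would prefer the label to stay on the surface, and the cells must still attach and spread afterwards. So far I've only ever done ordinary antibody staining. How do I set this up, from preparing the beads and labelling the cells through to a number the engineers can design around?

I'd stain with antibody, add beads cold, and measure moment by tracking cells. Provisionally, expect around 10⁻¹² A·m² per cell, with a ceiling several times higher.

Detach gently and stain with 5 µg/mL anti-CD90 for 20 minutes on ice in PBS with 0.5% BSA and 2 mM EDTA. Wash twice, since free antibody blocks streptavidin. Magnetically wash the beads into the same buffer, then try 1, 3, 10 and 30 µg per 100,000 cells in 100 µL, mixing for 30 minutes at 4°C. Include a no-antibody control. Remove free beads with three 300 g spins, because a magnet collects both.

One incubation can plateau well below capacity, possibly because only some beads bind well. To check with yours, pellet at 300 g for 10 minutes and repeat with fresh beads until loading stops rising, starting with three rounds. Treat the control alike, since nonspecific binding accumulates.

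Track 200 single cells per condition, away from walls, in a gradient the engineers have mapped. Moment is 6π times viscosity, radius and speed, divided by gradient. Cross-check against iron measurements on scaled-up samples and unlabelled blanks, allowing roughly 10⁻¹³ A·m² per picogram of iron at saturation.

Replate each condition and check spreading at 4 and 24 hours. Run flow experiments promptly, as warm cells internalise beads. If loading is still low, add another antibody and bead layer.

Give the engineers the median and tenth percentile from three preparations, at your working field, for both a routine dose and the highest tolerated loading. They should design around the tenth percentile and roughly 250 pN of drag on an 18 µm cell.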